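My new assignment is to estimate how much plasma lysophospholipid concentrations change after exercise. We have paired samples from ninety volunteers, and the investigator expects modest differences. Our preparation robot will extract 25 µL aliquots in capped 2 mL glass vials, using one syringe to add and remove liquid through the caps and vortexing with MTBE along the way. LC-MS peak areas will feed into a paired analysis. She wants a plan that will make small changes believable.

Small changes require a steady ionization response, so my first decision is the cap. If I use PTFE/silicone, the repeated punctures will break the film and MTBE will splash against bare silicone. The resulting polysiloxanes could suppress my analytes, and pairing samples will not cancel suppression that differs between vials.

I will therefore fit bare PTFE discs with no elastomer, expecting something like a hundredfold less polysiloxane signal. With them I need the conical side-port needle, style 5, because a blunt one could core a disc and clog the syringe midway through a batch. Pierced discs stay open, so vials will wait at about 4°C for as little time as possible, and I will not store extracts under them.

For each sample, I will add labeled internal standards and bring the 25 µL of plasma to 800 µL in 50% methanol. The robot will add 750 µL of MTBE, vortex, centrifuge and collect about 520 µL of upper phase. It will repeat with 600 µL of pure MTBE and collect about 860 µL to combine with the first portion. Omitting that round would lose some of the very lysophospholipids I want, and a premixed MTBE/methanol/water solvent could separate in its reservoir. I will adjust withdrawals to the layers I actually see, leaving about 100 µL of organic phase at the end.

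The cap advice rests on a single platform, so I will test it here. Blanks with each closure will undergo every puncture and vortex, and I will compare their peaks spaced 74.019 Da apart. I will look for fragments and leaks, and weigh pierced vials before and after my longest planned wait.

Next I will measure recovery, linearity, precision and carryover with pooled plasma. If those are adequate, I will extract each volunteer's pair in the same batch, normalize to the standards, and report the mean within-person log ratio with its confidence interval.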